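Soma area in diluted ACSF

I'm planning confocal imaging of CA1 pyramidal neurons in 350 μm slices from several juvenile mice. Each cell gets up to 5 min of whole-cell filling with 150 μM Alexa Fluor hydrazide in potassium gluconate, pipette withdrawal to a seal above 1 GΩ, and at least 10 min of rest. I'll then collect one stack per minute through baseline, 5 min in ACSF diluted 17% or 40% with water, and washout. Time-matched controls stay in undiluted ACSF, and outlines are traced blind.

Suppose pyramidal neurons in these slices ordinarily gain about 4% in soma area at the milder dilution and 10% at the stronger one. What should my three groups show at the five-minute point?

Diluting ACSF by 17% or 40% takes it from roughly 300 mOsm to about 250 or 180 mOsm. Water enters the neurons as the new solution penetrates the slice, so soma area should climb over successive stacks, more steeply at the stronger dilution.

Could patching make these cells swell more than untouched ones? That would require lasting membrane damage or a substantial extra solute load. Five minutes of whole-cell access does exchange small solutes, but a normally balanced potassium gluconate solution has about the same osmolarity as cytoplasm. The dye adds well under 1 mOsm, against imposed drops of roughly 50 and 120 mOsm. Withdrawal to a gigaohm seal indicates clean resealing, and the cell then has at least ten minutes to settle. By the time you dilute the bath, there is no pipette supplying solute or pressure, so the filled cells should respond much like their neighbours.

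At five minutes, relative to each cell's own baseline, **expect essentially no change in the undiluted controls, about a 4% increase in soma area at 17% dilution, and about a 10% increase at 40% dilution.**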